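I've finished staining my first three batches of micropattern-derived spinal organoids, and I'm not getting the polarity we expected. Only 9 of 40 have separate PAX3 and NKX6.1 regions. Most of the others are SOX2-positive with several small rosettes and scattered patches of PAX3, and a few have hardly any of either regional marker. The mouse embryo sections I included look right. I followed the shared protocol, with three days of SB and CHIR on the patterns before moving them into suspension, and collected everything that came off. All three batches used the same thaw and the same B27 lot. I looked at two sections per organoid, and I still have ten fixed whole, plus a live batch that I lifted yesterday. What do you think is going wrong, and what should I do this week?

My best bet is that you're collecting a mixture of well-organized and poorly organized colonies, with sparse sectioning making the success rate look worse. The embryo controls make a staining failure unlikely.

1. Unselected starting colonies are the likeliest cause. The central protrusion normally becomes the ventral end and the base the dorsal end, so domed, flat or fused colonies may polarize less well. Circles that are full when SB and CHIR go on tend to form domes, so check any photos from that day. Next time, keep seeding consistent, induce when circles are at least half covered but still show bare matrix, and pick only colonies with a clear protrusion into individual wells. Several rosettes can be normal in these organoids.
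2. Two sections can easily miss a small NKX6.1 domain, so 9 of 40 is probably a minimum. Stain and clear the ten intact organoids for PAX3, NKX6.1 and ZO-1, or section them serially. If most are polarized, sampling was the main problem.
3. Ventral signaling may be weak, given PAX3 patches without a matching NKX6.1 region. Check whether your B27 contains vitamin A and matches the protocol, since retinoid supply affects patterning. Organoids with neither marker may also be immature or not spinal, so stain spare sections for PAX6 and a posterior marker such as HOXC9.
4. The thaw or B27 lot could be responsible, since your three batches don't test either independently.

Today, move the live organoids into individual wells, photograph them and record which are peanut-shaped or elongated and which are round, lumpy or fused. Keep both groups. Split each between current and different B27 if you can borrow some, then fix at your usual age. If early shape predicts polarity, work on induction timing and selection, whereas improvement across shapes points to B27.

With spare organoids, try 100 nM retinoic acid plus 500 nM SAG as a positive control. Strong NKX6.1 would show that they can ventralize, though it wouldn't demonstrate spontaneous polarity.

Also thaw an earlier vial this week. If selected colonies from fresh cells still fail, titrate CHIR about 1 µM either side of your dose, and ask the protocol's authors what fraction they discard and what polarity rate they get.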